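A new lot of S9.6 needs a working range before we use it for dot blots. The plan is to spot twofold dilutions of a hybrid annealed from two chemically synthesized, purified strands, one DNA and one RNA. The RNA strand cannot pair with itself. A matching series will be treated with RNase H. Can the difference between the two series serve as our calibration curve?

A spot's intensity is the sum of antibody bound to hybrid, antibody bound to any double-stranded RNA, and membrane background. The middle term matters in bacterial genomic preparations, where cellular RNA can outlast a reduced RNase A step and calls for RNase III digestion.

Here nothing comes from cells, and the only RNA cannot form a duplex with itself, so that term is zero. RNase H removes the hybrid term, which means untreated minus treated intensity equals hybrid signal.

Run both series as planned, plot their difference against the amount spotted, and work within the linear portion.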